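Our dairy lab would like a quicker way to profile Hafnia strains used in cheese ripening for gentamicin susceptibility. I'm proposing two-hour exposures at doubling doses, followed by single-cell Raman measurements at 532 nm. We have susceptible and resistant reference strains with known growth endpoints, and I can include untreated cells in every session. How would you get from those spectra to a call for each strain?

The usual starting point would be one average per dose, but postpone that. In susceptible laboratory E. coli, gentamicin drives cells' spectra in opposite directions, with roughly half unchanged near the lowest inhibitory dose. Should Hafnia share that behaviour, averages would make it look less responsive than it is.

Dose your susceptible reference near and above its endpoint. Measure about 50 cells per dose and 50 controls, remove glass and fluorescence background, normalise over 650–1750 cm⁻¹, and subtract the control mean. Plot the first two principal components for each dose and day.

A clear shift to one side favours trying averages. If nothing moves, check the signal and confirm drug activity by plating. If cells extend both ways, first try a radial-kernel support vector machine trained on full spectra from untreated and inhibited Hafnia. Take a majority vote of five treated cells, referenced to five controls, as a starting point borrowed from E. coli.

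Compare votes and averages on days outside training, including your resistant references, and adopt whichever better reproduces the growth results.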